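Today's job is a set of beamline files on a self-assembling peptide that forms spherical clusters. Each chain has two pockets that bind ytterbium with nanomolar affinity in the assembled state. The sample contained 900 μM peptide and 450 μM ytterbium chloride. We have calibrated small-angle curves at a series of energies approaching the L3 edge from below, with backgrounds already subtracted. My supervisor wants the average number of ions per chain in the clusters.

I should start with the bookkeeping. There are 1,800 μM of pockets for 450 μM of metal, and both concentrations are far above the dissociation constant. Practically every ytterbium ion is therefore coordinated.

That settles the model. I would give the spheres an additional YbCl₃ component if surplus salt could collect inside them and be mistaken for bound metal. With tight sites outnumbering ions four to one, there is no surplus to collect. Crediting the whole resonant signal to the complex is correct.

So I can extract the nonresonant, cross and resonant curves and fit them jointly to uniform peptide·Ybₓ spheres containing water. The three expressions are Δρ²P, Δρ·xn·P and (xn)²P, where Δρ is the electron density contrast, n is the number density of chains within a cluster, and P is the absolutely scaled, size-averaged sphere term.

If all the peptide has assembled, I expect x near 0.5. It could be higher if loaded chains cluster preferentially, so I will measure the peptide left in the supernatant and make sure my answer requires no more than 450 μM ytterbium.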